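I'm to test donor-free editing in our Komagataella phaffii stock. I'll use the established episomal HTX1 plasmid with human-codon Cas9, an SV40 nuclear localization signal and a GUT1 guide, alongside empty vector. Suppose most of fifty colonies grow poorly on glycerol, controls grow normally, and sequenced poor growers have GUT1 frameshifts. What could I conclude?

Poor growth might merely reflect transformation stress, but the normal controls and the frameshifts would exclude that explanation.

I am reusing standard parts, which can mislead when their reputation was made with some other protein. Human codons and SV40 are a case in point: carried over to MAD7 in this yeast, they usually yield hardly any mutants, and that enzyme is better served by the Set7 signal with a coding sequence validated alongside it.

My nuclease, though, is Cas9, the very enzyme for which this combination works. I could conclude that the plasmid disrupts GUT1 efficiently in our stock. I'll keep SV40 and the existing gene, report the fraction of poor growers, and bank the sequenced mutants.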